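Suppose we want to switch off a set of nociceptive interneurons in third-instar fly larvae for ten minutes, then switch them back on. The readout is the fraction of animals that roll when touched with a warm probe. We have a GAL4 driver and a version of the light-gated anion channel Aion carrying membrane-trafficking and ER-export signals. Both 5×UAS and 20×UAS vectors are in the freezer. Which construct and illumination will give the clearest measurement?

Start from what produces the score. Let R be the normal rolling probability, b the fraction of that response retained in the dark, and s the fraction removed by activation. Then:

Before light, rolling = R × b.

After light, rolling = R × b × (1 − s).

The measured drop is R × b × s. Choosing the strongest vector assumes that expression affects only s. However, excess opsin can also lower b, and halving b halves the drop at a given s. Dividing after by before cancels b, so apparently excellent inhibition can conceal an impaired animal.

Surface protein depends on both production and delivery. Trafficking signals improve delivery, so adequate s requires less production. With this Aion variant, 20×UAS can depress baseline nociception where 5×UAS is enough to inhibit. The procedure follows.

1. Build in 5×UAS pUAST-attB at attP2, leaving out Syn21 as a precaution. If you can afford both strengths, use that site for both. Do not assume that mammalian Kv2.1 targeting will increase s in larvae.

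2. Measure b first, comparing dark-reared, retinal-fed larvae with parental and no-retinal controls. If it is clearly below one, rule out stray light and reduce expression. Go stronger only when b is near one and s is too small.

3. Since channels close slowly, openings accumulate under weak illumination. Give 30 seconds of 460 nm at 0.08 mW/cm².

4. The open fraction then decays roughly as exp(−t/τ). With τ near 15 minutes, about half remains at ten minutes. Behaviour need not track this proportionally, so test each delay in fresh animals.

5. Reset another group immediately with 595 nm at 7 mW/cm².

Accept a normal baseline, sustained partial suppression and recovery. These equations do not explain why b falls, which remains unknown. Evidence comes from one opsin and circuit, and the vectors differ beyond UAS count, so measure b yourself.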